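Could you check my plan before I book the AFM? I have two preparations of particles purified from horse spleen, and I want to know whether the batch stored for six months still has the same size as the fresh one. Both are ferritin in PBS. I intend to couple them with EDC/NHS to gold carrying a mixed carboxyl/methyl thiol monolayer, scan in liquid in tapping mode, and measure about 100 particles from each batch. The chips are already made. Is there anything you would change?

Go ahead with the chips you have, and compare the batches by particle height.

I would advise differently for exosomes or other particles enclosed by a membrane. A partly hydrophobic coupling layer can flatten those and leave a misleadingly small population behind, possibly by bursting the large ones or failing to catch them. For them I would start with poly-L-lysine and glutaraldehyde on mica. Ferritin, however, is a rigid protein shell with no bilayer to spread or rupture, so its height should depend little on which support you use.

Activate the monolayer, rinse, apply the sample in amine-free buffer, and wash off unbound material. Keep the chips wet and tap at low force with the same settings for both batches. Measure each height from the neighboring background, expecting roughly 10 to 12 nm. Widths will be inflated because the tip is comparable in size to the protein, so do not use them as diameters. Compare the two height distributions, and count clusters separately in case storage has caused aggregation.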